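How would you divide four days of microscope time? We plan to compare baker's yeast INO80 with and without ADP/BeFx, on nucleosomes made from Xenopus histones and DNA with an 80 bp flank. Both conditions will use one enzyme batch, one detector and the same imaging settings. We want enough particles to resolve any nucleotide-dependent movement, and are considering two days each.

Session-to-session differences are the familiar concern, but your shared batch and settings largely deal with them.

Your schedule assumes that a cross-species complex will populate the state you want. An enzyme on a foreign partner may barely do so, probably because its ground state is favoured, and extra data then mostly sharpen the wrong state.

With frog histones under yeast INO80, expect four days to buy two similar maps, suggesting wrongly that nucleotide does nothing. These nucleosomes retain normal flank-length dependence, but slide about 45-fold more slowly than yeast ones.

Book the microscope after matching the histones to the enzyme. Make nucleosomes with yeast H2A, H2B and H3, plus Xenopus H4, which is a validated substitute. Confirm faster sliding on identical DNA at 10°C, with 40 nM enzyme and 10 nM nucleosomes. Two days per condition is then a reasonable start. Pool the datasets for classification and trace each particle back to its condition. Keep good particles lacking Arp8 module density, since they may be the activated ones.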